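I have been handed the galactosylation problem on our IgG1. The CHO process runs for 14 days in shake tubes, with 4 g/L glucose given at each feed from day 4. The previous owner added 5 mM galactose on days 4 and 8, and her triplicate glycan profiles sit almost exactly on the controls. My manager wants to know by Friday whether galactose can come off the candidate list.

Ordinarily I would drop it, but boluses on top of full glucose can make a useful sugar look inactive, however tight the triplicates. I'll record "inactive as a bolus" and retest with galactose replacing 10, 21, 42 and 83% of every glucose feed by mass. At 42%, that means 1.68 g/L galactose plus 2.32 g/L glucose. I'll watch residual glucose and titer. Results differ between labs, and dose or timing could matter instead of the ratio, so I'll also run matching galactose doses and days over full glucose.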